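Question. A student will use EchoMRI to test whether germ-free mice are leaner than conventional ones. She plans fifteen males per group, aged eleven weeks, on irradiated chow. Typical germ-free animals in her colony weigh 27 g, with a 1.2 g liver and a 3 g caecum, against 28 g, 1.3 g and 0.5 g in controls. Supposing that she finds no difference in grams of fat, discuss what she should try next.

Model answer. The method converts a response from the entire animal into an amount of one material, without isolating it. Any other source of that response is then booked to the named material, and a routine calibration won't reveal it. In sludge tests, similarly, all carbon leaving solution is called biodegraded, although some probably just sticks to solids. A more specific measurement is needed to tell.

The other source here is caecal contents. EchoMRI is known to score the enlarged germ-free caecum partly as fat, contributing very roughly anything from a twentieth to half of the reading. She could therefore abandon a correct hypothesis.

Two tempting repairs fail. Taking caecal mass off body weight changes only the denominator, when the grams of fat are themselves wrong. Rescanning with the caecum removed makes conventional mice read fatter.

She should switch her primary outcome to dissected depots. An assistant weighs each mouse and removes and weighs the caecum out of her sight. Working blind, she weighs interscapular brown, inguinal and visceral fat taken within fixed anatomical limits, then compares each, using lean mass to adjust for size.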